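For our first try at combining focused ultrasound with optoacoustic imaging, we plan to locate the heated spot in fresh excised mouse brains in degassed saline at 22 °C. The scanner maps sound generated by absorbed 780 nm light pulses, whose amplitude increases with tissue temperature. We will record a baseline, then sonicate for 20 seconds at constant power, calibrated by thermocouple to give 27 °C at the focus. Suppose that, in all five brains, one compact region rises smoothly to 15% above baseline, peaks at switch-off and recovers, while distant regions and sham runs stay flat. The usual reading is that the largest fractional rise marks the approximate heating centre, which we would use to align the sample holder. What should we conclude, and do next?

A 15% rise for a warming of 5 °C is about 3% per degree. As a matter of known physics, the efficiency with which watery tissue converts absorbed light into sound rises by a few percent per degree near room temperature. The size of the signal therefore fits heating, leaving the question of whether its maximum could be in the wrong place.

Uneven illumination and blood content would bias an absolute difference towards bright structures. Dividing by baseline cancels both, provided that they remain stable. Blood oxygenation could drift in excised tissue, and laser energy could wander, but neither should produce a local change that peaks at switch-off and reverses while shams and distant regions stay flat. A weak baseline could inflate a ratio, although noise would hardly give a smooth, compact response in five separate brains.

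Ultrasound could also alter the image without heating. Radiation force displaces tissue, but that displacement would largely appear and disappear promptly with the beam, instead of building over 20 seconds. Cavitation would tend to be erratic and is discouraged by degassing. Coagulation would alter the optical properties, but it is implausible at 27 °C and would not recover.

Heat spreading and tissue composition are the remaining candidates. Over 20 seconds, heat diffuses a few millimetres, which broadens the spot. Without blood flow, however, it spreads roughly evenly and should leave the centre close to where it began. Grey and white matter may differ in their fractional response per degree, which could skew the outline and would matter for a precise temperature map. A single compact peak of the expected size in every brain gives little reason to suspect a shift large enough to spoil approximate alignment.

The usual reading holds with good confidence. The region is a reversible thermal response, and its largest fractional rise marks the approximate heating centre. The next step is to align the sample holder to that position and proceed with the combined experiments, with no further control needed for this purpose.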